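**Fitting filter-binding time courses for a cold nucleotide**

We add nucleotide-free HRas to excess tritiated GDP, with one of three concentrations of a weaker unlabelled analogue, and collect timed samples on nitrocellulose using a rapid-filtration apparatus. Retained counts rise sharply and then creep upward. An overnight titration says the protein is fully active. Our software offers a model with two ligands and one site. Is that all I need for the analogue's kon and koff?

You first need a time course with tritiated GDP alone, using the same batch and Mg²⁺ and extending to your last sampling time. Full activity overnight does not mean that every molecule could bind at time zero. A pool that becomes competent slowly also makes counts creep upward, and your software would attribute that to departing analogue.

With excess label, simple binding gives one exponential. If that describes the control, keep your model.

If a slower component remains, use a numerical solver and add N ⇌ R, allowing only R to bind either nucleotide. Begin with N and R at equilibrium. Fit the control and all three analogue curves simultaneously, with common rate constants and counts = background + scale × bound label.

The expected error matters: with a quarter of the protein unavailable and excess ligands competing equally, kon would be about 1.7 times too high. That is a calculation, and the state itself is inferred from KRas kinetics, so let your HRas control decide. Should conversion and replacement overlap in time, check koff by chasing prebound analogue with saturating labelled GDP.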